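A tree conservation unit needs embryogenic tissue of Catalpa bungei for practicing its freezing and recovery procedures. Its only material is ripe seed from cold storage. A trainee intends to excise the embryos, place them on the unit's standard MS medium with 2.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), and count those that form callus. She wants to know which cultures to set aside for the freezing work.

**Is the standard medium suitable?**

Probably not, because these embryos tend to form brown, dying callus on it. Use MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid.

**Which cultures should she retain?**

She should retain green, compact callus, expected from about half the explants. Other genotypes may respond differently, so she should check a small batch first.

**Is that tissue already embryogenic?**

No, that comes later. Keeping cytokinin dominant, she must subculture it on DKW medium, then return the yellow-green growth to MS salts, where some becomes embryogenic.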